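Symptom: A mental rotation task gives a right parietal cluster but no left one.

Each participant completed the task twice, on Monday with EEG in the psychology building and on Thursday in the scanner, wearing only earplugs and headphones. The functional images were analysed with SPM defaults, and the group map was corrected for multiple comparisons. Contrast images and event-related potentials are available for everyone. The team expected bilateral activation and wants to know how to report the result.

A one-sided map needs special care when EEG is worn during scanning. The equipment, probably its cables, can darken nearby cortex until it falls below SPM's cutoff of 80% of global mean intensity. A region lost from one person's mask then goes untested in the whole group.

Here the EEG was recorded on another day, and no cap or EEG cables were in the scanner. That cause is absent, so there is no EEG-related darkening to correct. Proceed with the existing models and the ordinary test of asymmetry.

1. Define left and right parietal regions as mirror images, using an atlas or independent coordinates. Drawing them around the observed cluster would bias the comparison towards the right.
2. Extract each participant's mean contrast estimate from both regions, with the routine quality checks you would apply to any regional analysis.
3. Calculate the difference for each person, D = right − left.
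4. Test the differences against zero with t = mean(D) / (SD(D) / √n), where n is the number of participants and there are n − 1 degrees of freedom. Use a two-sided test, since the direction was not predicted.
5. Report the corrected map, the mean for each side, and the mean difference with its confidence interval. State that the comparison was chosen after the map had been seen.

The direct comparison matters most, because two similar responses can land on opposite sides of a significance threshold. If the difference is reliably positive, describe the response as stronger on the right. Otherwise, say that activation reached significance only on the right and that a difference between hemispheres was not established.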